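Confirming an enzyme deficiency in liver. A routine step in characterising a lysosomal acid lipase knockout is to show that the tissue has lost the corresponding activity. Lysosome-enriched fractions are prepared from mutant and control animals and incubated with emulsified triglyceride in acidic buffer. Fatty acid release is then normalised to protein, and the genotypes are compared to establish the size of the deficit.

Include a negatively charged phospholipid in the emulsion, because lysosomal acid lipase needs one for full activity. Other acid lipases in liver do not, so with phosphatidylcholine alone a knockout can appear entirely normal, however many animals are tested. For 300 µM triolein, use 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar), optionally with 17 µM bis(monoacylglycero)phosphate. Reserve plain phosphatidylcholine for studying the other lipases. Evidence on how fully the deficiency can be hidden is limited, so try both emulsions on the same fractions. The charged one should widen the gap.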